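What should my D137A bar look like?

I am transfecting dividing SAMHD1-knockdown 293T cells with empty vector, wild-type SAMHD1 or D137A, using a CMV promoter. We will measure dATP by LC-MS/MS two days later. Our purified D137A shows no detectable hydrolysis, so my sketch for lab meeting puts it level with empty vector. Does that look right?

Draw it between empty vector and wild type, with its height marked as uncertain. D137A damages an allosteric site but leaves the catalytic site intact, so it can look dead when purified and still lower dNTPs when overexpressed. Abundant protein or cellular GTP might compensate, although neither explanation is established.

For your null, add the catalytic mutant D207N at matched expression. That is the bar to draw beside empty vector. Results vary between labs, so check the order with independent pilot transfections of all four plasmids, comparing D137A with both vector and wild type.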